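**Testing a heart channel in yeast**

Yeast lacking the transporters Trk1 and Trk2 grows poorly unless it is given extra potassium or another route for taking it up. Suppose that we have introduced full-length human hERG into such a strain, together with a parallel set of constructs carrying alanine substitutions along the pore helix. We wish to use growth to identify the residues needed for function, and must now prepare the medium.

Plan on about 7.5 mM KCl. The 1 mM or less used for efficient uptake proteins leaves functional and dead hERG equally unable to support growth. This channel eases the potassium requirement only slightly, giving rescue at roughly 5–10 mM.

Because laboratories report mixed success, verify that window first. Grow washed wild-type hERG and empty-vector cells across 0–100 mM KCl, with close steps between 2 and 20 mM. Test the mutants just below the concentration at which empty vector begins growing, where wild type shows its largest reproducible advantage.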